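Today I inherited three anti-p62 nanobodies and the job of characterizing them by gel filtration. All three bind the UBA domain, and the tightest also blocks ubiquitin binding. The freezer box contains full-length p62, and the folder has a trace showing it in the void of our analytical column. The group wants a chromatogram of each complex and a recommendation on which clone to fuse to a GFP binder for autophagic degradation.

My first thought is that PB1 does the polymerizing, so these clones should leave p62 in the void. I cannot rely on that. A UBA binder can take the oligomers apart, and the lost size far outweighs 13 kDa of nanobody. That rests on one nanobody with an unknown mechanism, so each clone needs its own test.

I need to make p62 K7A/D69A and measure where it elutes, because globular standards mislead for a partly disordered protein. I will run each nanobody alone, then titrate it into fixed p62 until it exceeds the subunits and its free concentration is well above the dissociation constant. I will collect from the void through free nanobody, concentrating on the mutant's position and just ahead of it. Gels must show the missing p62 returning at full length, and negative-stain grids should show fewer large particles. Even then, I will not call it monomeric.

My recommendation will depend on cargo. Soluble GFP calls for a clone that preserves assembly, while a disruptive clone may work only where GFP is densely packed.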